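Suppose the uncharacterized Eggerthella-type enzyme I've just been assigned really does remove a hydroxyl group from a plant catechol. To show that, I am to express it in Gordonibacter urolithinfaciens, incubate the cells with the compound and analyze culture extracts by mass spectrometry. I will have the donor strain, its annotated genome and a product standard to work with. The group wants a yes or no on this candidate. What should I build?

Most people would start with the structural subunits and regulators, and add more only if that failed. In this host, that design is inactive for both the dopamine and catechin dehydroxylases of Eggerthella lenta, which need their own accessory genes. The same requirement hasn't been established for other enzymes of this type, but several are active when moved with their sets. A negative from the small insert would not justify telling the group no, so I'll begin with the large one.

1. I'll read the entire locus. If my candidate belongs to a tandem array of dehydroxylases, I'll inspect both ends, since the catechin enzyme's shared accessory genes lie at the end of such an array.
2. I'll list the subunits, the regulators and the cluster's complete accessory set. Odd annotations won't disqualify anything, because the dopamine enzyme depends on a helicase-domain gene and a hypothetical gene. Nor will lack of induction, because the catechin set is constitutive.
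3. I'll assemble everything on that list and verify the sequence. I won't save effort by reusing another cluster's set, given that the catechin set cannot support the dopamine enzyme.
4. I'll transfer the finished plasmid and the empty vector into G. urolithinfaciens.
5. I'll consider whether the donor modifies the compound before dehydroxylating it. Catechin, for example, needs a ring opening that this host can't perform. If mine has a similar earlier step, I'll supply the intermediate.
6. I'll incubate both strains and the donor anaerobically with substrate, then compare the extracts with the product standard by LC–MS/MS. I need to see product, since an enzyme can be present and still be inactive.

If the construct and donor make product and the empty-vector strain doesn't, I'll report yes. If the donor makes none, I'll fix the assay and repeat it. If only the donor makes product, I'll report no activity from the complete cluster in this host and move to the next candidate.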